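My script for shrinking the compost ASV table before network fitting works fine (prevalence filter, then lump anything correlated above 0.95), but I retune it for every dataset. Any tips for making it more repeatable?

Put the settings in one config file and fix them as rules, such as presence in 20% of samples, with detection judged at a common depth. Replace raw correlation with proportionality on centred log-ratios, which is less distorted by compost's big compositional shifts.

I'd use that score only to nominate pairs. Different organisms tracking the same temperature phase can hold a steady ratio, so lumping them hides associations and may be why you keep retuning. Classify both sequences, keep distant pairs separate, and lump near-identical ones only if BLAST finds both exactly, as separate 16S copies, in one genome. Compost genome coverage is patchy, so run unresolved close pairs both ways.

Save a map of which ASVs were merged, fix the database versions, and keep one old dataset as a test. Then automatically run a small grid (10, 20 and 30% prevalence against cutoffs of 0.90, 0.95 and 0.98) and report the edges that persist.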